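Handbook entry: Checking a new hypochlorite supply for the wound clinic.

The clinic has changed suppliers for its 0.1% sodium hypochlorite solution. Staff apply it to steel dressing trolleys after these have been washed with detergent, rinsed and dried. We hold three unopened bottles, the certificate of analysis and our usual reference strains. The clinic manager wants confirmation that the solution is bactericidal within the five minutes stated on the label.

Use the ordinary EN 13727 clean condition. Low albumin exaggerates chlorine's performance when it stands in for wound exudate, probably because exudate carries protein fragments that readily consume chlorine. That application calls for added peptone. This solution goes onto washed steel, so there is no exudate to imitate and the standard load fits.

1. Measure available chlorine in a freshly opened bottle, because hypochlorite loses strength in storage. Bring the reagents to 20 °C, since temperature affects killing speed.
2. Suspend each reference strain in standard diluent at 1.5–5 × 10^8 CFU/mL. This supplies enough cells to demonstrate the required reduction. Broth would add a chlorine demand unrelated to the intended use.
3. Combine 1 mL of suspension with 1 mL of 3 g/L bovine serum albumin and wait two minutes. The albumin represents traces of soil left after cleaning.
4. Add 8 mL of product, mix and start the timer. The tube now holds 0.3 g/L albumin and product at 80% of its supplied strength.
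5. At five minutes, transfer 1 mL into 8 mL of validated thiosulfate neutralizer plus 1 mL of water. Allow the validated neutralization time so that killing cannot continue on the agar.
6. Plate the mixture and its dilutions in duplicate, incubate and count. Using several dilutions helps secure a countable plate.
7. Run the controls for test conditions, neutralizer toxicity and neutralization in parallel. They establish that cells were lost through the product's action during the contact time.
8. Subtract log10 of the surviving concentration from log10 of the starting concentration in the test mixture. Remember that mixing diluted the inoculum tenfold, or you will inflate the reduction.

Accept the supply if the controls are valid and every required strain falls by at least 5 log10. Record the result as suspension activity under clean conditions, so that readers know prior washing is required.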